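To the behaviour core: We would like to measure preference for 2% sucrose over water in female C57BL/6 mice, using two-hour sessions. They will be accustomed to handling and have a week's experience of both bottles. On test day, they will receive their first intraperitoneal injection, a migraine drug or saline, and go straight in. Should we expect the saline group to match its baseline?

Wariness of a new flavour is the obvious concern, but a week's exposure covers it.

Your readout, though, is a share of a total, and totals can shift unnoticed and distort the story. When synaptic antibodies are overdiluted, the share of spots at synapses looks unchanged although many synapses are lost, because the total falls too.

Your total could instead grow. In males offered 10% sucrose, an unfamiliar injection can increase water drinking, probably through stress, so preference falls with sucrose intake steady. For females on weaker sucrose this is only a suspicion, but your controls might appear to lose interest in sweetness.

Please pilot saline against three or four uninjected sessions, recording both volumes. If water climbs, give saline before sessions on consecutive days until the drug day. Let water intake on injected days decide readiness, and proceed once it regains its uninjected range.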